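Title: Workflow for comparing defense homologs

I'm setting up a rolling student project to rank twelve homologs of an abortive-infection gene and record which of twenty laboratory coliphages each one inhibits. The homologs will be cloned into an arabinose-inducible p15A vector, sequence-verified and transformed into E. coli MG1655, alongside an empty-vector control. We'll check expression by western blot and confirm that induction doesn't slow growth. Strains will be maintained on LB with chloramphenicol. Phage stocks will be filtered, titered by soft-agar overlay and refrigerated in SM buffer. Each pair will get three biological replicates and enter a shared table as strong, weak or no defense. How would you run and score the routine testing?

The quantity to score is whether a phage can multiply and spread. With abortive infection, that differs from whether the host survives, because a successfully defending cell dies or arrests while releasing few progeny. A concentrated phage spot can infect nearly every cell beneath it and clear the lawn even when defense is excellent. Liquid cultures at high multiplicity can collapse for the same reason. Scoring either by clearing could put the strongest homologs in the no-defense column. Counting discrete plaques avoids that trap, but would it register partial defense? A count records whether an infection spread enough to become visible, however many progeny it made. As an illustration, a homolog that cuts each burst from a hundred to twenty could leave the count unchanged, yet reduce phage numbers 125-fold over three cycles. Smaller plaques might hint at this, but successive students will judge size inconsistently. Plating alone therefore risks filing real protection as weak or absent, and three replicates would share the bias. The expression and growth checks cannot reveal it either, so progeny need measuring directly.

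The routine test for every pair should be a low-dose liquid infection, reported beside plating efficiency. Infect equally dense, identically induced homolog and empty-vector cultures at 0.001 to 0.01 phage per cell. Sample at about three hours, adjusted for each phage so that the control has amplified at least a hundredfold without reaching its plateau. Remove the cells, titer on a defense-free strain, and rank homologs within each phage by the log ratio of control yield to test yield. Score little or no net multiplication as strong, a reproducible partial reduction as weak, and "no defense detected" only when both assays are negative. A large plating reduction counts as protection in its own right.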